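Whatever is weakly attached can shift when liquid reaches it, so the specimen measured may differ from the one prepared.

In embryonic mouse brain, immune cells called macrophages cling to the walls of fluid cavities with no tissue around them. Preparation and staining dislodge them unevenly, leaving some patches normal and others nearly bare. Covering each slice in agarose gel before staining protects the count.

Filter membranes coated with molybdenum disulfide sheets can shed a fresh, never-dried coating in water, probably because it sits too loosely against its support. Brief, mild drying helps it stay. In both cases, the attachment needs securing before the liquid arrives.

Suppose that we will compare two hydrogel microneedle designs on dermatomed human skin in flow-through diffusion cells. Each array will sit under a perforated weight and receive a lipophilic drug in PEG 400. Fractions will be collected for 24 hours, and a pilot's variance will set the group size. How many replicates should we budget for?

That number depends on whether an unfastened object stays put when submerged. If only some do, the scatter mixes two populations.

| Role | Brain | Filter | Diffusion cell |
|---|---|---|---|
| Loose part | Macrophages | Coating | Array |
| Exposure | Processing | Storage water | Donor liquid |
| False reading | Few cells | Oxidised film | Poor delivery |

In Franz cells with porcine skin, weighted arrays can lift out, miss the skin water that swells them, and deliver nothing. Suspect the same here. It would lower the mean and inflate the variance, and extra replicates would not remove the bias.

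Unlike the other cases, this one needs a mechanical restraint that leaves the backing exposed. Before the pilot, clamp a rigid open grid over the array and a surrounding spacer, starting at 0.5 mm to allow swelling, and then fill. Check in a full-length mock run that the needles finish swollen and embedded. Calculate group size from cells assembled that way.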